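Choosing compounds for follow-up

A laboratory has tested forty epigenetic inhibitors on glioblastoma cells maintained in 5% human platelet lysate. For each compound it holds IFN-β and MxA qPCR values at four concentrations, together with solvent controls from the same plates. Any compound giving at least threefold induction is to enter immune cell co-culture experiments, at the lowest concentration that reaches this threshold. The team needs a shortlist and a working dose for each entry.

The natural first step is to divide by the solvent controls and apply the cutoff. However, platelet lysate can stimulate interferon signalling in those controls. When a compound adds signal S to baseline B, fold change is 1 + S/B. Quadrupling B would turn a fivefold response into a twofold one, discarding a useful compound or inflating its working dose. Primed cells might also overreact, so rescaling cannot repair the list.

Establish the baseline before selecting anything. Grow cells for two or three passages in 10% fetal bovine serum (FBS), alongside a lysate culture. Merely reducing lysate to 2.5% can leave signalling active. At equal density, measure unstimulated phospho-STAT1, IFN-β and MxA in three independent cultures, including FBS plus heparin if the lysate medium contains it. Calculate 2^(−ΔΔCt) against the FBS vehicle.

If lysate raises the baseline, wait until the FBS culture is stably quiet and responds to interferon and transfected poly(I:C), then retest all forty compounds there. Effects on screens are inferred from limited evidence, so equally low baselines and similar responses would justify the original ranking.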